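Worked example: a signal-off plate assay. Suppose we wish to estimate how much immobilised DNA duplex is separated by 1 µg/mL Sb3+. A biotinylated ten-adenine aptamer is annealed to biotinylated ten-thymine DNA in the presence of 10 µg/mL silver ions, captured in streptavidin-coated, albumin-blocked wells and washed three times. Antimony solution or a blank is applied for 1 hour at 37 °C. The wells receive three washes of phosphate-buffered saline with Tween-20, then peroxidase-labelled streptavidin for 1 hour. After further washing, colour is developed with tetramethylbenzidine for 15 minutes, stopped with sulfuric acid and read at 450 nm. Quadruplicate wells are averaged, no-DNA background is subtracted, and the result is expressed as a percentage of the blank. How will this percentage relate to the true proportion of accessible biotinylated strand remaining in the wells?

Let's follow the biotin from annealing to colour. Both strands carry it, so a duplex can attach by one biotin and display the other, or attach by both and stay invisible. A separated strand either washes away or is recaptured by the plate. Ten A–T pairs are also weak at 37 °C, and chloride in the washes will strip silver, so the blank can lose strands too. These routes could greatly shrink the signal, but they change how much accessible biotin remains, which is what the reporter then measures.

Next we follow the metals. Could they inhibit the peroxidase and mimic strand loss? They would have to persist until the enzyme arrives. Antimony starts at about 8 µM, and three washes should dilute it by very roughly a thousandfold or more. Silver has had six washes and is common to sample and blank. Appreciable inhibition is unlikely.

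Finally, bound enzyme makes colour roughly in proportion to its amount, provided development stays linear.

So the percentage should approximately equal the accessible biotinylated strand remaining relative to the blank, provided the blank is well above no-DNA background. A reading of 60% means about 60% as much accessible strand, though not necessarily that 40% of the original duplex separated.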